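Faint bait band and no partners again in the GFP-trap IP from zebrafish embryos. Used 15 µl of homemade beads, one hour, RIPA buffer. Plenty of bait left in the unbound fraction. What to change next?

Test the beads first, because bait left unbound means capture is failing. RIPA is probably a second problem, since GFP nanobodies generally tolerate it but many protein interactions don't.

1. Check bead capacity. Incubate 15 µl with about 5 µg of purified GFP for an hour, alongside commercial beads if you can borrow some. Good beads should remove most of the fluorescence. If yours don't, recouple fresh nanobody at 1 to 2 mg per ml of resin in amine-free buffer, or buy some.
2. If they pass, improve capture with 30 to 50 µl of settled beads, rotating for 2 to 3 hours at 4 °C. Deyolk the embryos and clear the lysate at 16,000 g for 15 minutes, avoiding the lipid layer.
3. Replace RIPA either way. Use 50 mM Tris, pH 7.5, 150 mM NaCl, 0.5% NP-40 and protease inhibitors, with three quick, cold washes.
4. If good beads still leave bait behind, the GFP may be masked or misfolded, so move the tag or lengthen the linker.

Elute at 95 °C in SDS sample buffer, since gentle elution can leave bait on the beads. Blot equal proportions of input, unbound and eluate, and include GFP-only embryos. If bait recovery becomes strong but partners remain absent, try crosslinking with 1 mM DSP for 30 minutes in amine-free buffer before lysis.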